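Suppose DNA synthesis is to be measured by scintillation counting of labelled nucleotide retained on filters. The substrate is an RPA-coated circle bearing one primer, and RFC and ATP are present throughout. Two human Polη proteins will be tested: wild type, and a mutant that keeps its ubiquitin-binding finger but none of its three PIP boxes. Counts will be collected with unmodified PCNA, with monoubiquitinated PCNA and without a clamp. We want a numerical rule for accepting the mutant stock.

The natural first attempt is to require equal mutant counts with and without PCNA. To see why this fails, consider what makes up a count.

Each reading is background plus incorporated label. Without a clamp, C₀ = B + kA, where B is the no-enzyme blank, A is basal synthesis and k converts synthesis to counts. A clamp multiplies synthesis by some factor f, giving C = B + kAf. Hence f = (C − B)/(C₀ − B), calculated separately for each protein and clamp. C₀ must stand well above B for a decrease to show.

Requiring f = 1 assumes that a clamp can only help or do nothing. Yet this mutant extends less with either clamp, so f is below 1 for both. Its ubiquitin-binding finger needs a PIP box to bring net stimulation.

Only the direction is given, so derive numerical limits from your own filter replicates of verified stocks. Require f above 1 for wild type, troubleshooting otherwise. Since A cancels, check basal activity separately against a reference. With those checks passed, accept a mutant whose two ratios are below 1.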